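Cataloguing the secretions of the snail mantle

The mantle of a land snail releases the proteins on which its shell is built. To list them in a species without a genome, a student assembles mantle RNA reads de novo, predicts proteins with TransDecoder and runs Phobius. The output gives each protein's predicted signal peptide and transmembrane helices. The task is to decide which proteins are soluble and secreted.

Check the starts before filtering. TransDecoder can begin upstream of the true start codon, pushing a signal peptide inward, where Phobius may call it a transmembrane helix. Select proteins with no signal peptide but a helix beginning within about 70 residues, an untested cutoff. Delete everything before the nearest methionine upstream of that helix and rerun Phobius. Accept the new start only if a signal peptide appears. Add these proteins to the original positives, and then remove any with remaining helices. Trimmed membrane anchors can mimic signal peptides, so compare the new starts with homologs.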